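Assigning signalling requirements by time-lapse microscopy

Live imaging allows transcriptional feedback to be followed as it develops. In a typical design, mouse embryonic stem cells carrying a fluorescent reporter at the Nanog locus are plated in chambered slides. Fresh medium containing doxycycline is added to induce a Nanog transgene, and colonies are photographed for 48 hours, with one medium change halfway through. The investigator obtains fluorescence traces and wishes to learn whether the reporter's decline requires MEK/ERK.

The customary test is to film the cells in 2i, but this medium does not keep ERK inactive for the length of the recording. With 3 µM CHIR99021 (CHIR) present, phosphorylated ERK (pERK) is undetectable for about 4 hours after feeding and reappears from about 8 hours, despite 1 µM PD0325901 (PD). This happens without transgene induction. PD alone in serum/LIF maintains suppression through 24 hours and abolishes the autorepression that continues in 2i, making it the decisive condition.

1. Adapt cultures for two or more passages to serum/LIF containing PD alone, CHIR alone, both or neither. Add serum-free 2i if that is the usual imaging medium.

2. Lyse sister cultures 1, 4, 8, 12, 16 and 24 hours after each feed. Blot pERK and total ERK, loading PD and 2i samples on the same membrane. If pERK reappears, vary each inhibitor with the other fixed to find doses that maintain suppression.

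3. Image induced and uninduced chambers for every medium, because starting brightness differs. Subtract background, take median intensities, and calculate repression as 1 − (induced/uninduced) at 48 hours. Use at least three biological replicates.

4. Verify induction in each medium. Poorly inducing clones and Nanog-low cells show little autorepression regardless of inhibitors.

5. Conclude dependence if repression vanishes under sustained suppression and remains where pERK recovers. Confirm this without CHIR, using 2 µM SU5402 or deletion of Fgf4 or Fgfr2. Conclude independence only if repression survives while pERK is demonstrably suppressed for the entire film.

These timings derive from one cell background, and laboratories disagree, so the blots are necessary for each line. The mechanism of CHIR's effect is unresolved, and the role of residual ERK in 2i is inferred. To test that role, retain CHIR, remove the rebound with more PD or an ERK inhibitor, and see whether repression stops.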